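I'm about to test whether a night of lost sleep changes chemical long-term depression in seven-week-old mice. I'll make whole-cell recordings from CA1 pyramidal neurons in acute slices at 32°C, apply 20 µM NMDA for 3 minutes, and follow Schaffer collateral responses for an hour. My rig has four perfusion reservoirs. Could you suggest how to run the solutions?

Most people would wash the NMDA out and replace any failed recordings. But experience with this preparation is that some neurons stay depolarized permanently, so you could end up comparing only resistant cells. Fill one reservoir with 100 µM APV and run it for 5 minutes the moment the pulse ends. Keep 1.3 mM MgCl₂ and 1 mM sodium ascorbate in all your bath solutions. You'll still get depression, though any survival advantage over washing is unmeasured. Give rested and sleep-deprived groups their own time-matched APV-only controls, and count losses in all four.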